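An unchanged cysteine signal seems to mean that a cell's free cysteine is unchanged. Yet the capping reagent used in extraction also pulls cysteine from a reversible complex, so the signal includes bound material and can hide a real fall.

Caliper readings of small mouse cheek tumors similarly include surrounding muscle, making tumor-free animals look ready for enrolment. In both cases, an uninvited contribution enlarges the quantity reported.

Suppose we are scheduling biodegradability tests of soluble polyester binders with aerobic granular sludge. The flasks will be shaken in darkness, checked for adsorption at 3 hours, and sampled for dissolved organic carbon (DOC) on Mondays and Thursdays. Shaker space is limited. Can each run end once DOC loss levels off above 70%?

This stopping rule trusts a composite reading, which reaches any threshold too easily. Carbon retained by granules would pad DOC loss as bound cysteine or muscle pads those measurements, and we could pass a persistent binder.

With ordinary sludge, passing at 3 hours does not exclude later sorption, probably of polymer fragments, and removal can greatly overstate biodegradation. Granules warrant the same suspicion, so schedule this check:

1. Reserve sealed respirometer bottles with CO₂ traps for 28 days, including blanks and a reference.
2. Load 100–500 mg/L solids, at 2.5–4 mg per mg test carbon.
3. Record oxygen uptake, plus initial and final DOC, in the same bottles.
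4. Pass a binder only if blank-corrected uptake reaches 60% of theoretical oxygen demand.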